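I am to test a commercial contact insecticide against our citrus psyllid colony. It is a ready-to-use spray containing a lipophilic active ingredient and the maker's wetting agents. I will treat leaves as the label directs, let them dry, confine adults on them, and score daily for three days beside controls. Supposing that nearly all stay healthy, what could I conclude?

I would be interpreting a negative from an agent that has to cross an outer covering. When little gets through, a susceptible target looks resistant. With psyllids this is a real trap: a pure lipophilic compound can dissolve perfectly and still seem inactive, probably because it spreads and enters poorly on wax. That is why unformulated compounds get 0.01% Tween-80 before anyone raises the dose.

But the trap depends on a carrier with no surfactant, and this bottle already contains wetters. I am not even diluting it, so they will be at their intended strength.

I could therefore take the result at face value: dried residue of this product, used as directed, does not control our colony within three days. I will spray it as supplied and report it that way.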